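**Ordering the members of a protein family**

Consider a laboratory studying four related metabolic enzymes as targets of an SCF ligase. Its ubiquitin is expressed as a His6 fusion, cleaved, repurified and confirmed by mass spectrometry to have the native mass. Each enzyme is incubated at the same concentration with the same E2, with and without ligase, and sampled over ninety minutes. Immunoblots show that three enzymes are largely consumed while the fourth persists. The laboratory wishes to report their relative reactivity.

The customary approach is to compare time courses under matched conditions, and its weakness appears when the ubiquitin bears a tag. His6 can sharply reduce modification of one target without affecting another, so even a successful positive control may conceal an unfair comparison. The evidence for this is narrow, but weak results obtained with tagged ubiquitin warrant a parallel run with the untagged protein.

In this example, the tag was removed before the assay, and the mass confirms its removal. The reactions already contain untagged ubiquitin. The customary comparison therefore applies, and the existing blots can be analyzed directly.

Choose unsaturated exposures and quantify each enzyme's unmodified band, U. Plot 1 − U(t)/U(0) against time, correct for any loss without ligase, and order the enzymes by initial slope. Referring each band to its own starting intensity avoids comparing signals from different antibodies.

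The fourth enzyme can be described as a poorer substrate under these conditions. Whether any of the four is regulated by this ligase in cells requires separate experiments.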